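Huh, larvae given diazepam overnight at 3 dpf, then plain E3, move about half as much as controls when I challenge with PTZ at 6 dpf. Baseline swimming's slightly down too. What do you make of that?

My first guess is leftover sedation. Diazepam is lipophilic and has active metabolites, so larvae loaded overnight, while they still have yolk, may retain enough to dampen both baseline swimming and the PTZ response. Withdrawal would tend to make them more sensitive to PTZ.

Next would be a developmental or motor problem, particularly uninflated swim bladders, since they were sedated around when they needed to surface for air. A lasting change in inhibitory circuits is possible, but I'd put it third, and less movement doesn't necessarily mean fewer seizures.

Check swim bladders, body length and touch responses first, then compare normal-looking larvae with baseline activity as a covariate. If the difference disappears, move dosing to after inflation. Look at the PTZ time course too, because severe seizures cause loss of posture and can reduce distance travelled.

The quickest test for residual drug is flumazenil before PTZ in both groups, at a concentration you've shown reverses acute diazepam sedation. If it restores the response, that points to carryover, which LC-MS for diazepam and nordiazepam could confirm. In that case, use a lower dose, several washes and a fresh plate, since diazepam can stick to plastic.

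If the effect survives those checks, run a PTZ dose response at 2.5, 5 and 15 mM, with tectal recordings or calcium imaging, before calling it reduced seizure susceptibility.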